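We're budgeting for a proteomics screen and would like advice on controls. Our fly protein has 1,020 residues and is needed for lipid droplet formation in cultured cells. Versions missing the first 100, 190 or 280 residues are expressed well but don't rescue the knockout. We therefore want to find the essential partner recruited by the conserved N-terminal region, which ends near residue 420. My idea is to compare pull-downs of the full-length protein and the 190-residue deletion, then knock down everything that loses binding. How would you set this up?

Test a protein lacking the full 420-residue region for rescue before you pay for mass spectrometry. Your screen assumes that the region is required, but every deletion so far leaves a stump of it. A stump can misfold, relocate the protein or block its other domains without lowering expression, and activity can return once it is gone. If that is happening here, you could spend months on interactions lost through collateral damage.

1. Map your cuts onto a structure prediction and a conservation profile. Pick several endpoints around the region's edge, for example 415, 425 and 440.
2. Make those deletions, and cut from the opposite end to obtain the N-terminal region by itself. Blot them all.
3. Measure droplet area per cell, setting the knockout to 0% and full-length rescue to 100%. Ensure that faint rescue is distinguishable from background, and score mislocalized proteins too. Graph rescue against residues removed, watching for a rebound.
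4. Reproduce any rebound in independently derived lines.
5. Coexpress each inactive construct with the full-length protein. Suppression points to a dominant-negative product, which would be a poor screening control. A lack of suppression does not show that the stump is harmless to its own molecule.

If the complete deletion rescues, report its efficiency and look for essential partners using the remainder as bait. The N terminus could still enhance activity or be important in the fly.

If every complete deletion fails despite normal abundance, and the remainder still binds a known partner, your premise is better supported. Compare full length with the complete deletion in the pull-downs. Also make short alanine substitutions at conserved N-terminal positions in the intact protein, since an inactive one would give you a more selective control.

Too little is known to predict which outcome you will get, but one round of cloning should tell you which screen to run.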